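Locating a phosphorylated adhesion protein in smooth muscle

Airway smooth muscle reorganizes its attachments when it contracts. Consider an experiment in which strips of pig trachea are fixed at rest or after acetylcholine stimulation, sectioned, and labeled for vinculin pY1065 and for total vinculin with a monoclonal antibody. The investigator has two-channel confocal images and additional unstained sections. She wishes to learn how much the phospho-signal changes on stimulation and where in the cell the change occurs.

The intuitive analysis accepts phospho-signal only where total vinculin is also visible. This assumes that the monoclonal recognizes every form of the fixed protein, which can be false. In developing mouse heart, pY822 is chiefly punctate and cytoplasmic, and the monoclonals V9131 and V4505 do not detect it there. Epitope concealment through altered conformation is one unproven explanation. A similar failure has been reported for pY1065, but its distribution in pig airway must be established directly.

Specificity is tested first, by removing the phospho-epitope. A non-phosphorylatable mutant is best. Where none exists, phosphatase-treated sections and an independent phospho-antibody provide weaker evidence. Signal that passes these checks is retained whether or not the monoclonal labels it.

Location is then measured against separate landmarks, such as smooth muscle actin for the cell body and an integrin for membrane attachments. Using thin optical sections through whole cells, the investigator subtracts background and reports both mean cellular phospho-intensity and the ratio of mean attachment intensity to mean cytoplasmic intensity. Changes in amount are confirmed on denaturing blots by dividing the phospho-band by the total band.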